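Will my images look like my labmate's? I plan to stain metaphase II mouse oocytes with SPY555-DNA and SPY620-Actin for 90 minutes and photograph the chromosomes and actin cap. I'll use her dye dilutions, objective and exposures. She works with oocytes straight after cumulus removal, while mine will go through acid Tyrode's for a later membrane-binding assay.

Best answer: Possibly not, because you're copying the imaging while changing the specimen's surface. Altering a cell's covering can alter its staining, even if the covering seemed too porous to matter. Her oocytes keep their zona pellucida and yours won't, so yours may be brighter, with saturation hiding detail in the cap or chromosomes.

In mouse zygotes, acid removal of the zona is reported to strengthen labeling with these dyes considerably. That finding is qualitative and unexplained, so it's only a suspicion for unfertilised eggs. To settle it, stain intact and stripped oocytes from one collection together. Image at identical, unsaturated settings, subtract background and take the stripped-to-intact ratio in each channel. Ratios well above one would show that the benefit carries over. Whatever you find, choose your working exposures on stripped oocytes.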